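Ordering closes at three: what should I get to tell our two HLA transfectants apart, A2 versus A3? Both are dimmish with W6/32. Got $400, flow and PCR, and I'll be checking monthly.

Order two directly conjugated antibodies: BB7.2 for HLA-A2 and GAP.A3 for HLA-A3. Get both in PE, since your expression is dim, and stain separate tubes. Small vials should come to around your budget, but check the total with shipping. If you can only afford one, buy BB7.2, though a negative could then mean either A3 or lost expression.

Each line is the other's negative control. Titrate once, then run both antibodies monthly alongside W6/32, a viability dye and the untransfected host, which also reveals any endogenous A2 or A3.

If GAP.A3 is unavailable, add published A2 and A3 allele-specific PCR primers. They confirm identity cheaply, but flow is better for monthly checks because it also shows mixed cultures and fading expression.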